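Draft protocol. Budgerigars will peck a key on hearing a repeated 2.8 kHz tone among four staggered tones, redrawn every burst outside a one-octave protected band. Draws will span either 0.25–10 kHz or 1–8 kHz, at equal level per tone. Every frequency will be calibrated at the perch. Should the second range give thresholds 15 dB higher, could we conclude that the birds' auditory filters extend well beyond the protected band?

Comments. An uneven loudspeaker response would be the first objection, but calibration at the perch answers it.

The draft treats crowding a few random distractors around a target as a change in energy alone. Such crowding can also make a target hard to single out, probably through confusion, even when little extra energy reaches it. If the birds lose track of the repeated tone among nearer neighbours, you would blame their filters and overestimate the bandwidth.

Human thresholds can rise by roughly 20 dB when such a masker is confined to about three octaves around the signal, reaching on-frequency levels with the protected band intact. Birds may differ, so check before drawing conclusions.

1. Measure each bird in quiet, and interleave both ranges.
2. Add four tones within a third of an octave of the signal, matched in level and timing. A human-like effect should bring narrow-range thresholds near this reference.
3. Add a condition matching tones per octave across ranges, to separate density from bandwidth.
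4. Estimate filter width independently with notched noise before attributing any rise to it.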